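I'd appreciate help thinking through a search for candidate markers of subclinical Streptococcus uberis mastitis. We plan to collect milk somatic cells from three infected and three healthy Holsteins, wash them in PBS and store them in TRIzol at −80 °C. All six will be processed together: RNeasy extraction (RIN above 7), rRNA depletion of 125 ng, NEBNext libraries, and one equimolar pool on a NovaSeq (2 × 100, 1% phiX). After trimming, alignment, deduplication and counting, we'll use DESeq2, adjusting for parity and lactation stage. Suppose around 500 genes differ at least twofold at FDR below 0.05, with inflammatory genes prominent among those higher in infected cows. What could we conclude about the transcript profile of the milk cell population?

The useful detail is that all six samples are prepared together and sequenced in one pool. Depletion, amplification, alignment and deduplication do favour some transcripts over others, but to create your result, those biases would have to track infection status. Here each gene is compared with itself across libraries made identically from equal amounts of good-quality RNA, so the biases largely cancel, and DESeq2 corrects for depth. Residual noise could hide small changes or rare transcripts, but would not plausibly produce 500 twofold differences with a coherent inflammatory theme.

You could conclude that the milk cell population in these infected cows has a substantially different, more inflammatory transcript profile than in the healthy cows. That profile reflects both which cells are present, probably including many more neutrophils, and what each is expressing, and either can supply a useful marker. Prioritise well-expressed genes with large changes consistent across all three infected animals, and take those candidates forward to RT-qPCR in a larger, independent group.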